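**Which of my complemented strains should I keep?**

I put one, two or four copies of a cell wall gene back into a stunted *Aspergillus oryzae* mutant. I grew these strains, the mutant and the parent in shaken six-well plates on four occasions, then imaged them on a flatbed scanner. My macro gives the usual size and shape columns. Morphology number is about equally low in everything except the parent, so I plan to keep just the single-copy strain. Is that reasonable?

**Best answer**

Split that score up before discarding anything: graph aspect ratio, solidity, diameter and area against copy number, with the parent on every panel.

You are looking for aspect ratio and solidity dropping together. Morphology number behaves like (solidity/aspect ratio)^1.5, so taking a tenth off each changes nothing. A partly restored strain can do just that, because its pellets round up while scattered tufts of normal hyphae break their formerly smooth edge. Your shaggiest strain could be your best.

If you see that pattern, put pellets under a microscope, since a scanner may not distinguish healthy outgrowth from tearing or thresholding errors. Support for the tuft explanation is narrow and comes from another species, so do look.

Then choose the strain nearest the parent in diameter, aspect ratio and percentage of fungal area in pellets, excluding mats. Use your four occasions as replicates, and keep any tied strains. Leave solidity out, even from a combined distance, unless the microscope shows that it reflects recovery. Finally, see whether young hyphae on agar support your choice in length and length per branch.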